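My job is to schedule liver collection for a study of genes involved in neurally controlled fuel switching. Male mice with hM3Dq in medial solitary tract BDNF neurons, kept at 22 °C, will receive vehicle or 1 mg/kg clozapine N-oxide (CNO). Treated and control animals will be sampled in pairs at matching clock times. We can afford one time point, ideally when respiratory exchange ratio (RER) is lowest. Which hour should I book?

Circadian variation in liver transcripts is the obvious worry, and the clock-matched pairs take care of it.

Before choosing an hour, though, I notice that we're seeking the biggest response to an uncalibrated stimulus. The biggest response needn't be the purest. High drive can add a global change of state to a specific effect, and everything measured downstream inherits the mixture.

For us, the deepest RER could come from mice that have cooled and cut their energy use. I'd then label the liver's response to that slowdown as a fuel-switching programme. Simply sampling later is no guarantee. Even if expenditure recovers while RER is still low, transcripts may carry the earlier disturbance.

The dose therefore has to be settled before the timetable. In this population, 1 mg/kg CNO depresses metabolism, probably by tipping mice towards torpor, while about 0.03 mg/kg can lower intake and RER without measurable suppression. I'll book three days of cage acclimation, three of baseline, and then sessions with vehicle, 0.03, 0.1, 0.3 and 1 mg/kg. I need hourly expenditure, plus temperature beforehand and at 2 and 24 hours. Having found the lowest effective dose that spares both, I'll repeat it with food withdrawn an hour before daytime injection, so that unequal eating doesn't explain the difference. Collection goes at the hour when that dose separates RER most clearly from vehicle.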